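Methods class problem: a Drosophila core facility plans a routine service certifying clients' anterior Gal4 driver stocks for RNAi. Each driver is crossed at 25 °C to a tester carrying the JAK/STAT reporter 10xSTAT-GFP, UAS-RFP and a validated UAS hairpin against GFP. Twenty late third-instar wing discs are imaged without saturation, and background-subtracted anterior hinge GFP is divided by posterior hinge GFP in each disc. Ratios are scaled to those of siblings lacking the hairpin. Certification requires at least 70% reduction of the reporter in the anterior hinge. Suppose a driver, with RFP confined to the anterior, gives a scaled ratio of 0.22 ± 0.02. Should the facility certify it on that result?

Your ratio of 0.22 corresponds to a 78% reduction, against a pass mark of 0.30. If the 0.02 is a standard error, you are four standard errors clear, and if it is the standard deviation of twenty discs, the mean is safer still. What matters is whether a bias could have turned a true 0.30 into 0.22.

Start with the denominator. Posterior GFP would have to be about 36% higher in hairpin discs than in their siblings. That might be worth considering if you were knocking down a JAK/STAT component, since altered signalling or growth could affect the neighbouring compartment. Your hairpin, however, targets only GFP, which plays no part in the pathway, so there is no evident route to such compensation. Natural differences between anterior and posterior hinge, and any effect of Gal4 or RFP themselves, are shared with the siblings and divide out.

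Leakage of knockdown into the posterior is unlikely, because RFP is confined to the anterior and hairpin RNAi is essentially cell autonomous in discs. It would also raise the ratio and make the driver look worse. The same is true of GFP persisting from before knockdown, RFP bleeding into the green channel, and competition between the two UAS transgenes for Gal4.

Imaging offers little more room. Saturation is excluded, and laser power and gain cancel within each disc. Oversubtracting background could flatter the result, but you would need an error of about a tenth of the normal hinge signal, which is large for a reporter this bright. Differences in mounting or folding should mostly add scatter, which your uncertainty already includes.

Finally, other hairpins may work less well with this driver, but the certificate specifies reduction of this reporter in the anterior hinge, and you have measured that directly. The risk of a false pass is small, and the facility should certify the driver on this result.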